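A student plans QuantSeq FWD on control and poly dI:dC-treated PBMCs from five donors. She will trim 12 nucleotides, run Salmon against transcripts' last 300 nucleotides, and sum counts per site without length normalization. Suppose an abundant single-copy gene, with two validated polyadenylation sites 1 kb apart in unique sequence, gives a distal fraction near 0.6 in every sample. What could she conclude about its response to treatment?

Let's start with what Salmon was built for, which is RNA-seq with fragments spread along whole transcripts. Its usual model assumes that longer transcripts yield more reads and that there is enough distinguishing sequence to tell isoforms apart. QuantSeq instead gives roughly one fragment per molecule, near the poly(A) tail. We therefore want counts without length normalization, as she plans, and trimming 12 nucleotides removes the error-prone random-primer sequence.

Could mapping without full alignment put reads at the wrong site and hold the fraction steady? We would need a sizeable share of reads to fit both targets. Here the two 300-nucleotide windows are separated by about 700 nucleotides of sequence, and both are unique in a single-copy gene. Reads have essentially no way to be confused between them, so this concern falls away.

We also rely on oligo(dT) priming at true tails, with the two ends captured at consistent efficiencies. An internal A-rich stretch or a difference in how many reads fall inside each window could make 0.6 differ somewhat from the true molecular fraction. However, both sites are validated, and these sequence effects should be the same in treated and control PBMCs. To conceal a real switch, an artefact would have to dominate the counts or cancel the change in all five donors, and nothing here suggests either. The gene is also abundant, so counting noise should be small.

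She can conclude that poly dI:dC caused no detectable change in this gene's relative use of the two sites, with about 60% of the signal remaining distal in bulk PBMCs at the time sampled. The interval around the paired donor differences tells us how small a shift she can exclude. Overall expression could still have changed if both isoforms rose or fell together, so we would test that separately using their summed, library-normalized counts.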